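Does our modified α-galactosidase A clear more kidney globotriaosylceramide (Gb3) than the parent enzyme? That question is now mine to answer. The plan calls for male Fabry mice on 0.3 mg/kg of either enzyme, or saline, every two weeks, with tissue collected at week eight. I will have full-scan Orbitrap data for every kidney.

I should expect roughly half the Gb3 to stay, because enzyme treatment lowers the non-hydroxylated species while the mono- and di-hydroxylated ones barely change. Nobody knows why. Equal totals therefore would not tell me that our modification achieved nothing.

I will sum those three classes separately in each mouse, correct for internal standard and protein, and state each as a percentage of saline. If the hydroxylated pool is sizeable and unmoved, my first attempt at ranking the enzymes will use the non-hydroxylated sum beside the total, to see whether it separates them.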